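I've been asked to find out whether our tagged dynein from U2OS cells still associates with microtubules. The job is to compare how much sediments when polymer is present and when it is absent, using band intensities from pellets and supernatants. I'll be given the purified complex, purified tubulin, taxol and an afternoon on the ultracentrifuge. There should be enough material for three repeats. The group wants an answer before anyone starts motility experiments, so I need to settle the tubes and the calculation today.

Dynein in an insoluble fraction makes me pause. When U2OS cells are given nocodazole and extracted on the dish, dynein goes up in the residue as tubulin goes down. It is probably being retained at the nuclear envelope, though how much sits at other sites is unsettled. With that kind of sample, I would need images before interpreting the bands.

But my complex is purified. Although it came from U2OS cells, the tubes will hold no nuclei, kinetochores, cortex or cargo. Whichever structures account for the rise in cells, they are absent here, so ordinary co-sedimentation will answer the question.

1. I'll polymerise the tubulin with GTP at 37°C and stabilise it with taxol.
2. I'll spin the dynein by itself first and keep the supernatant, to remove aggregates.
3. I'll mix equal amounts of dynein with microtubules or with matching taxol buffer. A third tube will contain microtubules alone, to show which bands they contribute. Salt and nucleotide conditions must match, and I'll leave out ATP because it promotes dynein's release.
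4. I'll incubate at room temperature for about twenty minutes, then pellet the microtubules through a glycerol cushion containing taxol, treating every tube identically.
5. I'll collect the supernatants, rinse the pellets gently, and resuspend them to the starting volume. Equivalent portions will go on the gel, where most tubulin should appear in the pellet.
6. For each repeat, I'll calculate dynein's pelleted fraction as P / (P + S), with P and S being its pellet and supernatant intensities. Then I'll subtract the fraction that pellets without microtubules.

That control matters most, because a large complex may sediment somewhat on its own. I don't need any cell imaging for this job. If dynein consistently pellets more with microtubules than without, I'll report that it binds.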